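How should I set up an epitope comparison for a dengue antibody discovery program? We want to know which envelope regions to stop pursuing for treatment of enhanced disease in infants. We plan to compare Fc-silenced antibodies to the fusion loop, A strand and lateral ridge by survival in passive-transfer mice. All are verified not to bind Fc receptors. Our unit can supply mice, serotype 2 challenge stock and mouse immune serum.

Most people would ask whether the treatments could themselves enhance infection, but their lack of Fc receptor binding answers that.

The less obvious issue is that you will judge targets in the presence of rival binders. Wherever molecules compete, a site's apparent value depends on what else is trying to occupy it.

Your rivals are the enhancing antibodies, and displacing them is probably part of treatment. Mouse serum seems to favor potent neutralizers of the fusion loop or neighboring A strand. You could therefore write off a whole region because of a repertoire that no infant carries. Antibodies that fail against mouse serum can protect against human serum, although the evidence is slight and neither model is validated against patient outcomes.

Build the comparison around human sera from primary infections with other serotypes, keeping two or more donors separate. On K562 cells, measure how well each antibody suppresses each serum's peak enhancement, which follows protection across epitopes more closely than neutralization or avidity. Then pilot the serum doses in mice. Give serum one day before challenge and treatment one day after, including nonbinding and known protective controls. Set a region aside only if its antibodies fail against the human sera.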